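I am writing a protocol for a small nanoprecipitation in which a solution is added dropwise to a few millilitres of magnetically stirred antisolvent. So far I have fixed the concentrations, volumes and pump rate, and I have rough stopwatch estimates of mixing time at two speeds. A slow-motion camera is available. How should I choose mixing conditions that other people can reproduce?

Test feed height and stirrer speed together, using at least three of each in every combination. Clamp the needle and measure from the liquid surface, covering about 0 to 3.5 cm. A speed series alone misses a large effect: a short fall can divide mixing time by roughly five to eight, compared with three to five for twice the rpm. Under gentle stirring it may offer no advantage, so no single height correction will do.

For timing, backlight the vessel in a flat-sided water bath. Fill it with acidified methyl red and thymol blue solution, add one drop containing equivalent base, and record at 240 frames per second. Do this at least four times per combination. In a fixed image region, calculate each frame's standard deviation of normalised green intensity. Mixing time is when this completes 95% of its approach to the mean of the last ten frames. Treat differences within replicate scatter as unresolved.

Choose the final setting by size, polydispersity and yield, and specify both height and speed. Evidence for the ratios is narrow, so remeasure when the vessel, solvent or feeding pattern changes.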